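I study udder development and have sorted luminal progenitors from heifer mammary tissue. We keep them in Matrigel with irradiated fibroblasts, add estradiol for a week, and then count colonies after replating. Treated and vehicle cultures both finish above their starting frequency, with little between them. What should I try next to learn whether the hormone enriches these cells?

Most people would raise the dose, but fibroblasts alone can nearly double human progenitor frequency, obscuring estradiol's effect. Evidence is thin, mixed and may not transfer to cattle, so pilot 50,000 progenitors per 96-well gel with and without feeders. Human cells persist alone at that density; confirm yours do. Compare 10 nM estradiol with vehicle in the feeder-free gels, scoring colonies per epithelial cell replated. Measure PGR, GREB1, H19 and ESR1 at 24 hours and perhaps day seven. PGR usually rises in human cultures, but flat PGR and TFF1 alone don't justify rejection.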